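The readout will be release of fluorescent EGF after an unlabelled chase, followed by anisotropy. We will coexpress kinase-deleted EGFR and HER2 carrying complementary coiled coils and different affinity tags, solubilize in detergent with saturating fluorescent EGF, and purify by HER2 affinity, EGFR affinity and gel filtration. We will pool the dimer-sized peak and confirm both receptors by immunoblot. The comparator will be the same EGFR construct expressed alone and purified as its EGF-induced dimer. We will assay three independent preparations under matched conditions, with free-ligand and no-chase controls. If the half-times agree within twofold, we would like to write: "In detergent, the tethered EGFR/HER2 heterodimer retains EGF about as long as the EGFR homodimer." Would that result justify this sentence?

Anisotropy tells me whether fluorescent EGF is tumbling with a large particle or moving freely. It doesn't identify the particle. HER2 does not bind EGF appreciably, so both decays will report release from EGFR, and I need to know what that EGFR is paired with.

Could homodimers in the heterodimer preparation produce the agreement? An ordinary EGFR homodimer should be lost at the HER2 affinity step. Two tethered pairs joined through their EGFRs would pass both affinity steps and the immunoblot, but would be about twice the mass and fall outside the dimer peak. But that describes how the purification should behave, and I still have no measurement of what ends up in the cuvette. Any homodimer that did get past the first column would stay with the heterodimer through the remaining steps, and the blot would look just as I expected.

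Logic takes me only as far as that blind spot. Its size has been estimated experimentally in such preparations, which can turn out to be roughly half EGFR homodimer after all three columns. The estimate is rough, the evidence is sparse, and the reason has not been pinned down. Even so, I can't assume a trace. At that proportion, two of every three bound EGF molecules would be on homodimers, because HER2 contributes no site. The decay would be pulled towards the comparator's, and agreement within twofold could conceal substantially faster release from the heterodimer.

I would not use the sentence on that result alone. I'll quantify both subunits in the actual assay pool with calibrated standards. If only these two dimers are present and R is the molar ratio of EGFR to HER2, the heterodimer fraction is 2/(R + 1). I'll credit the half-time to the heterodimer only if that fraction is close to one.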